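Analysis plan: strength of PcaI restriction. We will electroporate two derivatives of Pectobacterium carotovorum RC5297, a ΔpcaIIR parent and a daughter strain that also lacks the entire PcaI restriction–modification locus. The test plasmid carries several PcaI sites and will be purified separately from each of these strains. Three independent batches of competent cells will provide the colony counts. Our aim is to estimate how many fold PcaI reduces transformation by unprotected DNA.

The estimate will come from a direct comparison of daughter and parent. Such a comparison understates restriction when losing the methyltransferase releases a methylation-dependent nuclease that attacks the incoming DNA. In RC5297 that nuclease is PcaII, and both of our recipients lack its gene. The unprotected plasmid also comes from the daughter itself, so it carries no methylation foreign to that strain.

For each electroporation, we will correct the colony count for dilution and the fraction plated, then divide by the micrograms of plasmid added. These efficiencies will be converted to base-ten logarithms.

The primary analysis will use daughter-derived plasmid, whose PcaI sites are unmethylated. Within each batch, we will subtract the parent's log efficiency from the daughter's. We will calculate the mean difference and its 95% confidence interval, then raise ten to each value to obtain fold restriction. Parent-derived plasmid is protected and should give a ratio near one under the same calculation.

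The ratio for daughter-derived plasmid will be reported as the strength of PcaI restriction against this construct.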